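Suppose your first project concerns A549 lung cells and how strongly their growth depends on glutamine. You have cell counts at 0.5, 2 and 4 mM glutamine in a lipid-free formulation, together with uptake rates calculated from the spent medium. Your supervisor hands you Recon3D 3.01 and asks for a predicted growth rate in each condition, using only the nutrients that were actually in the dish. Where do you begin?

Begin by connecting the model's real fatty acids to its generic ones. In the cytosol, write stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Underneath, write Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.

Why do those three lines come first? The biomass phospholipids are assembled from the Rtotal groups, and the released network has no way to synthesise them. It appears to grow because a triglyceride sink runs backwards, handing it fat your cells never had. Once you close sinks and demands and admit only medium and oxygen, as you should, the unpatched model predicts zero at every glutamine level.

Now test your work. Put a temporary demand on each donor, since the pool needs all four. Look closely at the octadecadienoyl isomer, remembering that human cells cannot produce linoleate. Confirm phospholipid production and growth, then shut all uptake and make sure no ATP or carbon appears.

After that, apply your three sets of rates. Remember that we assumed equal donor proportions, and that restoring growth does not validate the lipid fluxes.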